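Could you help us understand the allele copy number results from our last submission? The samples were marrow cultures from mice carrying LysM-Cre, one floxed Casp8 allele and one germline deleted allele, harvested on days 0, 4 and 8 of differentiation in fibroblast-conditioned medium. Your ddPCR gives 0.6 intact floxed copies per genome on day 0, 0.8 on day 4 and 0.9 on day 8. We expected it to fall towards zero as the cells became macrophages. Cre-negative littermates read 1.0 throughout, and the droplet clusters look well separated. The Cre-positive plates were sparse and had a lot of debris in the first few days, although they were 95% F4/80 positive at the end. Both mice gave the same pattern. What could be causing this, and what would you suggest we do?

The likeliest explanation is that cells deleting Casp8 are dying, leaving those that escaped Cre to take over. Caspase-8 restrains necroptosis, and with one allele already null, a single recombination removes that protection, possibly while progenitors still depend on it. Your day 8 cultures are therefore about 90% undeleted, which F4/80 staining would not reveal.

The day 0 value fits deletion in marrow neutrophils and monocytes. Normal neutrophil loss explains some of the early rise, but poor Cre activity alone would not explain the sparse plates. Your controls and clean clusters argue against an assay fault.

We suggest the following:

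1. Switch to Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF. Needing two excisions may delay the loss until cells tolerate it, and conditioned medium can contain interferon or other death triggers. This combination can work without blocking necroptosis, though not in every lab, so pilot it against Cre-negative flox/flox littermates.
2. Meanwhile, split one existing marrow preparation between vehicle and the RIPK1 inhibitor Nec-1s (10 to 30 µM), starting on day 0 and refreshing every two days. Treat Cre-negative cells alike. Better yield with falling copy number would confirm selection.
3. Send us days 0, 4 and 8 again, collecting day 4 floating and adherent cells separately, and confirm protein loss by western blot.
4. If deletion or yield stays poor, cross onto a Ripk3 or Mlkl null background, with matched controls. Keep this as a fallback, since Ripk3 loss, like RIPK1 inhibition, can mask much of the cytokine phenotype.

Avoid zVAD, which promotes necroptosis, and bear in mind that rescued cells may die once Nec-1s is withdrawn, particularly after TLR stimulation.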